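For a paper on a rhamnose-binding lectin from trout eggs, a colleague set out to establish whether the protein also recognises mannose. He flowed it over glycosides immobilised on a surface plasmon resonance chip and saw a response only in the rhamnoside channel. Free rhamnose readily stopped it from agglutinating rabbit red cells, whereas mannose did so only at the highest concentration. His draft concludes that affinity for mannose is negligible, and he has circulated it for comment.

Paired negatives like these can arise in two ways. Mannose may scarcely bind, or it may bind in a separate pocket with its anomeric hydroxyl pointing inward. The chip's linker would keep it out of that pocket, and filling the pocket would leave the red-cell sites free. Mannose could thus bind as tightly as rhamnose and still give these data. How often lectins behave this way is unknown, so the conclusion needs a direct measurement in solution.

He should use isothermal titration calorimetry on free mannose, rhamnose and several possible control sugars. A reasonable start is about 50 µM protein, with twenty 2 µL injections of 20–50 mM sugar in matched buffer. He should subtract the heats of injecting sugar into buffer and adjust concentrations to finish severalfold above the dissociation constant, Kd. Where c = n[protein]/Kd falls below about 1, he should fix the stoichiometry n at several plausible values and confirm that Kd holds steady. A flat trace needs repeating at another temperature, since binding can be almost heatless.

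Next he should compare IC50(mannose)/IC50(rhamnose), taken from the inhibition assay, with Kd(mannose)/Kd(rhamnose). Agreement within a few fold is consistent with shared sites. A much larger inhibition ratio points to a separate site. He can check that with a structure of the complex, or by seeing whether mannose still binds with rhamnose saturating both cell and syringe.

Before recommending any sugar as inert, he should calculate its occupancy, [sugar]/(Kd + [sugar]), at the highest working concentration. Even at a quarter of its Kd, a sugar fills a fifth of its sites.

Without this work, the draft can say only that the lectin did not bind immobilised mannoside, that free mannose competed poorly, and that its affinity remains undetermined. If mannose does bind, that alone would not make it a natural ligand in the egg.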